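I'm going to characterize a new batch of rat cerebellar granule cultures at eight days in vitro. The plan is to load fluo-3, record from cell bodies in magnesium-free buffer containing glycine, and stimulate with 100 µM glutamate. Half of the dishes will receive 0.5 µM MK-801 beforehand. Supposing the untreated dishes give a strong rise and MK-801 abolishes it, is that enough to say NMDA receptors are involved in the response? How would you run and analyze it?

Traces like those arise when glutamate, with glycine as co-agonist, opens NMDA receptor channels and free calcium climbs in the cell body. Fluo-3 brightens as it binds that calcium. MK-801 lodges in the open channels, so a rise that depends on them is suppressed.

Cell-body recordings can cause trouble when MK-801 leaves a response untouched and someone takes that as proof that no NMDA receptor influx occurred. In granule cells, such influx can go unseen at the soma. In your scenario, though, the blocker abolishes the rise. That is positive evidence, and somatic imaging readily detects the receptor's involvement at 100 µM glutamate. Your experiment is enough as it stands.

I would run it this way.

1. Load all dishes alike, wash out the excess dye, and use the same illumination and detector settings throughout.
2. Incubate for five minutes with 0.5 µM MK-801 or its vehicle, and leave the treatment in the bath during recording. Alternate the two groups through the session.
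3. Collect a stable baseline, apply the glutamate, and follow the cells for five minutes or more.
4. Draw regions around healthy-looking somata without regard to how strongly they respond, and subtract the signal from a cell-free area.
5. Divide each trace by its own mean baseline and multiply by 100. Compare the groups one minute and five minutes after stimulation, because a block can be more evident later.
6. Calculate a mean for each dish, and plot those means beside the average time courses. Treat dishes as the replicates for describing this batch, since neighboring cells share a bath.

Give the buffer composition and drug concentrations in the figure legend. If the MK-801 dishes stay near baseline while the controls respond, state that the glutamate-evoked somatic calcium rise in these cultures depends on NMDA receptors.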